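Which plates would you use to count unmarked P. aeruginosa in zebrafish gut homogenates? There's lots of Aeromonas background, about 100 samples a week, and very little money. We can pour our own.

I'd use cetrimide agar, poured from dehydrated base with 10 mL of glycerol per liter. It suppresses most Aeromonas, needs no marker, and encourages the green pigment and fluorescence that make P. aeruginosa easy to recognize. Incubate at 37 °C, count at about 24 hours, and check again at 48 for latecomers. If background gets through, add nalidixic acid at 15 µg/mL after autoclaving, or incubate at 41 to 42 °C, which P. aeruginosa tolerates but most other fish-associated pseudomonads and many aeromonads do not.

The big saving comes from using fewer plates. Make tenfold dilutions in a 96-well plate and spot 10 µL of each in triplicate on well-dried agar, counting spots with roughly 3 to 30 colonies before they merge. At one or two samples per plate, you'll need about 1 to 2.5 liters a week. For guts with low loads, spread 100 µL of neat homogenate instead, which lowers the detection limit.

Before committing, plate your strain on cetrimide and LB side by side, along with uninfected gut homogenate, both alone and spiked with a known number of cells. Use your real diluent and processing time. That shows you how much background survives and how much Pseudomonas you lose, which matters because cetrimide can undercount stressed cells and some mutants. Repeat the check if you add nalidixic acid or raise the temperature.

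If recovery is poor or the base is too expensive, try LB with 25 µg/mL triclosan (Irgasan), the selective agent in Pseudomonas Isolation Agar. It costs very little, but some Aeromonas grow on it, so test your own background first. For these plates, homogenize and dilute in cool LB broth and work quickly, because half an hour in PBS can lower counts on LB-triclosan by an amount that varies with strain. Confirm recovery with spiked homogenate, as the fix is less certain for gut samples and at this dose. If you want to keep PBS, Vogel-Bonner minimal agar without triclosan is another cheap option, provided your Aeromonas doesn't grow on it. Plain LB at 42 °C is also very cheap and worth including in that trial, though heat alone may not be enough.

Don't rely on ampicillin or an oxidase test to separate the two, since Aeromonas is usually ampicillin resistant and is also oxidase positive. A cheap 365 nm UV flashlight is more useful for checking doubtful colonies.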